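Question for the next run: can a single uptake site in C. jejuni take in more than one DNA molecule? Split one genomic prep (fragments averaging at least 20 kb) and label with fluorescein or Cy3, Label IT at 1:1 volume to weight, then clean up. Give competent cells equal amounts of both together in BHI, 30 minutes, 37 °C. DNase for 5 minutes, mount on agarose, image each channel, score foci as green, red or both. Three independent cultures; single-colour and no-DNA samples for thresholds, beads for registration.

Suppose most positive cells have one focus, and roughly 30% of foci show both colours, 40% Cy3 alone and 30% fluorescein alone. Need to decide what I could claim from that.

Each DNA molecule carries only one kind of dye, because the portions are labelled separately and cleaned up before mixing. A DNase-resistant focus containing both colours therefore holds material from at least two molecules. The single-colour samples and beads address bleed-through and misregistration.

The dyes might affect uptake or detection differently. However, Cy3 appears in 70% of foci and fluorescein in 60%, which suggests only a modest imbalance. More importantly, a preference for one dye would change the proportions without making one molecule carry both colours. It could affect an estimate of molecules per focus, but not the finding that some contain several.

The other concern is that separate uptake sites could overlap within the optical resolution of roughly 250 nm. C. jejuni is small, but its length still spans several resolvable positions. If independently scattered sites overlapped often enough to make 30% of foci two-coloured, cells with separate foci should be common. The predominance of single foci argues against that explanation. Tightly clustered machines, or DNA collecting at one periplasmic location after entry, would remain indistinguishable, so a site here means an optically resolved location of uptake and accumulation.

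The supported claim is that a single such site can accumulate more than one DNA molecule within 30 minutes, and does so commonly. The 30% is a lower bound on foci containing multiple molecules, since two molecules of the same colour score as a single colour. With roughly equal, independent uptake of the two labels, the actual share would be around half or somewhat more. The experiment can run as planned, with the claim worded at the level of the focus, leaving open whether the molecules passed through the same pore or entered simultaneously.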